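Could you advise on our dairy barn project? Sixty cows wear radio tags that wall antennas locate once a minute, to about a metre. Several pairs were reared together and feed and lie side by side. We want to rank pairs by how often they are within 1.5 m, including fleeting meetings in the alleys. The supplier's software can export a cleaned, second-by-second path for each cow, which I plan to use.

Counting from cleaned paths is customary, but smoothing cows individually can nudge inseparable partners beyond 1.5 m, costing them more contacts than it adds. The shifts persist, so accepting any close second may not rescue a minute.

Collapse the export to one-minute bins and compare every pair's daily rate with its unprocessed rate, tallying rises and falls separately for companions and others. Examine exported distances wherever raw readings show contact. Use the paths for rare alley meetings, and give both rates where companions lose contacts, as neither is verified truth.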